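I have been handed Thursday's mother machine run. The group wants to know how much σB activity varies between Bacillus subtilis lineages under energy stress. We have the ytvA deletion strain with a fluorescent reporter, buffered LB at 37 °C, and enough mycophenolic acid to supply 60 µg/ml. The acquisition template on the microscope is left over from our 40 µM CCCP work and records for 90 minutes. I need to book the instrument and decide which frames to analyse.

I should book at least 10 hours after drug arrival and score the plateau. The template suits CCCP, which is half-maximal near 20 minutes and transient. Mycophenolic acid takes around 190 minutes to get that far and then stays elevated, so 90 minutes would show me variation among barely induced cells. I will image at 10-minute intervals, find where (mean − baseline)/(maximum − baseline) settles above 0.9, and average five frames per lineage there, subtracting each one's baseline. I expect to use hours six to eight, but that is extrapolation, so I will check for flatness.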